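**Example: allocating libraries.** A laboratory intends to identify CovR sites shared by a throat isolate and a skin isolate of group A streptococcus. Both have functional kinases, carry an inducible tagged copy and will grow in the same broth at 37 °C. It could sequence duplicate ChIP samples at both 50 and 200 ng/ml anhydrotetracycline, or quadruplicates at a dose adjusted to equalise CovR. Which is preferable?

Equalising a protein controls its effect only if the same proportion is active in each sample. Otherwise, extra replication merely measures an unequal comparison more precisely.

These isolates could differ about fivefold in CovR phosphorylation. Promoter sites may then fade in the less phosphorylated isolate, and sites favoured by low phosphorylation in the other, understating what they share. Because laboratories report mixed results, this needs testing in the pair at hand.

Choose two doses, as matched abundance alone cannot make the lists comparable. Determine the phosphorylated fraction at each on Phos-tag gels, without warming or boiling the extracts. Count a site as shared if each isolate, at either dose, shows enrichment above four and an irreproducible discovery rate below 0.05. Judge the remaining differences by individual enrichment alongside phosphorylation, separating promoters from other sites, and never by the number of peaks.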